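A contrastive encoder for SNP genotypes learns population structure by matching corrupted views of the same individual. Masking markers seems the safest corruption, because it never falsifies a genotype. Yet when a small encoder assigns dogs to clades from a dense SNP panel, masking alone gives about four times the held-out error of randomly flipping alleles. Raising the maximum masking rate from 0.5 to 0.99 does not close the gap. Flipping works equally well at either maximum, so biologically unrealistic rates are tolerated, though it isn't established that they are needed. On complete genotypes, adding masking to flipping gains little, if anything.

Why flipping wins is unknown. One possibility is that it disturbs genotypes more strongly and so limits overfitting.

**What to do**

Make flipping the main augmentation, with masking as a supplement. This recipe works:

1. For each view, draw fresh flipping and masking rates uniformly from near zero to 0.99.
2. Flip markers at the drawn rate. Change 0 or 2 to 1, and change 1 to 0 or 2 with equal chance.
3. Mask, then one-hot encode four states, including missing.
4. Use two convolutional and three dense layers, followed by a three-dimensional output normalized to unit length.
5. Use other individuals as negatives. For anchor a, positive p and each negative n, subtract (a+p+2n)/4 and divide all three by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over negatives. In dogs, this gives about a third of the held-out error of triplet loss.

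**Limits**

Flipping's advantage isn't established for subtler structure, as in humans, for sparse panels, or for other encoders. Flipping may be unsuitable when individual marker effects are the target.

For fine classification of complete human genotypes, t-SNE and UMAP are more accurate and far faster. The accuracy ranking reverses when new samples have simulated chip gaps at 20% of markers, filled with the commonest genotype. Expect those methods to lose about half their accuracy, while this encoder, trained with both augmentations, loses almost none. That isn't established for flipping alone, so keep both for incomplete samples.

**Check and decide**

Whatever your data, train with masking only, flipping only and both. Classify held-out individuals by their three nearest training neighbors, at the label level you need, and repeat across seeds to gauge noise. If flipping beats masking by more than that spread, keep it as the main augmentation. Otherwise, use whichever option best suits your task.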